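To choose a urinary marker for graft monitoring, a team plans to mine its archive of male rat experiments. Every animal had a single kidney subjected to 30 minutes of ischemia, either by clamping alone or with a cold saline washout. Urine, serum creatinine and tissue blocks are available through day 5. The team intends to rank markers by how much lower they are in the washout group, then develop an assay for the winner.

Suppose marker = baseline + k × injury, with k positive. Then clamp minus washout equals k times the injury difference, so the ranking works only if washout protects. But brief warm clamping is mild, and cold saline can cause greater, more persistent damage, reversing the sign and discarding good markers. Rank against measured creatinine and necrosis instead. For gentler future flushes, use preservation solution at 4 °C, since saline harms similarly at 4 and 15 °C. Laboratories report mixed results, so first check which archived group fared worse on days 3–5.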